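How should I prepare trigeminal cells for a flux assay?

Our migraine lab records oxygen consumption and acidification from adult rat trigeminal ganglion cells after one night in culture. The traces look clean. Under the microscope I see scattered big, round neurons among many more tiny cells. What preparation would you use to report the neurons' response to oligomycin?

Most people would first try purifying, which adds handling and can lose big neurons. It may be needless: in comparable dorsal root ganglion cultures, 10% neurons can dominate both signals, including acidification.

Test whether your tissue behaves likewise. Shortly after plating on uncoated plastic, flush the weakly adherent neurons from a few wells. Assay these alongside intact wells the following day, then confirm by staining that plenty of other cells stayed. Multiply their background-corrected rate per cell by the intact wells' non-neuronal count. If that is negligible for both readouts, before and after oligomycin, keep your mixture.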